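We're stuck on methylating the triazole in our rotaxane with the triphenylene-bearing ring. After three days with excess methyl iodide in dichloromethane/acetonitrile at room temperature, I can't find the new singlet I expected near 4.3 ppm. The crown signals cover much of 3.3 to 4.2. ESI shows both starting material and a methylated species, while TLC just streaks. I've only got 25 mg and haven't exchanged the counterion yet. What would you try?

My best bet is that the reaction is simply incomplete. Triazoles methylate slowly in diluted methyl iodide, and ESI exaggerates conversion because the permanently charged product responds so strongly.

Before resubmitting it, evaporate and run the whole sample in CD3CN, alongside starting material in the same solvent. Look for the triazolium CH, usually around 8.3 to 9 ppm, although triphenylene signals may overlap. HSQC is the clearest test: the N-methyl carbon comes near 37 to 40 ppm, far from the crown carbons around 70.

- If there is mostly unchanged triazole, use 1 to 2 mL of neat methyl iodide, adding only enough acetonitrile to dissolve everything. Heat at 40 °C in a foil-wrapped pressure tube for two to four days, in the hood, as it is volatile and toxic. Continue until starting material disappears by ESI.
- If there is a strong N-methyl cross peak at lower proton shift, your singlet was hidden, so judge conversion from the triazole CH or neighbouring CH2 instead. Even with the ring at an ammonium station, folding might bring the triphenylene over the vacant triazolium and shield the methyl into the crown region. That is uncertain for triphenylene, so compare with a plain-crown analogue if you have one.
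- If everything is broad, mixed counterions or ring shuttling are likely. Exchange the anion and rerun the spectrum at 50 °C.

For the exchange, remove the methyl iodide, dissolve in minimal acetone or methanol, add saturated aqueous NH4PF6, then precipitate with water. Do this twice in a centrifuge tube to avoid filtration losses. Streaking is normal for these salts, and acetone containing about 1% NH4PF6 usually gives proper TLC spots.

If methylation still stalls, try 5 mg of the dried, iodide-free material with 1.2 to 1.5 equivalents of trimethyloxonium tetrafluoroborate in dry dichloromethane, from 0 °C to room temperature, and quench with methanol. With either reagent, keep any amine station protonated and leave out base, or you may methylate that too.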